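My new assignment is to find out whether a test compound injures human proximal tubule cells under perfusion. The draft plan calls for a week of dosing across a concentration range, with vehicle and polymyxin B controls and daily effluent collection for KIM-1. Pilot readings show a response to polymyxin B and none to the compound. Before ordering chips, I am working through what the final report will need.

Suppose the full run looks like the pilot. I could say only that KIM-1 release did not increase at the nominal concentrations, with injury undetermined. Cells have to produce and shed this marker, and it can fail to rise even tenfold above a concentration that kills them. A working polymyxin control doesn't exclude that for another compound. The evidence is thin and the mechanism unsettled, so I shouldn't assume hidden toxicity either. I need to look.

1. Above all, I'll measure death in the chips, covering every dose and control. The stain is 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, perfused for 20 minutes at 5 μL/min and followed by 10 minutes at 37 °C. I'll count at least three random regions per tubule and take 100 × (nuclei − dead cells) / nuclei as percent viability. My replicates are chips, so their scatter determines how many I order.

2. I won't economize with a short plate assay. A concentration that looks harmless after two days in wells can kill during a week of perfusion.

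3. I must verify what the cells receive, especially if the compound is a lipophilic cation. I'll book LC–MS/MS for parent and metabolites in inlet medium, effluent and lysates. Missing parent could reflect plastic binding or cellular uptake. A cell-free chip will estimate the former, and metabolites would demonstrate the latter.

4. I'll reserve parallel chips for RNA sequencing to catch sublethal changes, following up with adhesion, cell cycle or sterol assays as appropriate. Monolayer results count as indirect, and I'll distrust any mechanism that doesn't track toxicity among related compounds.

5. Then I'll compare readouts. More death means injury, whatever KIM-1 does. I can report no detectable injury only with negative direct measures and confirmed exposure, preferably in several donors. Either conclusion concerns chips and won't settle what happens in people.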